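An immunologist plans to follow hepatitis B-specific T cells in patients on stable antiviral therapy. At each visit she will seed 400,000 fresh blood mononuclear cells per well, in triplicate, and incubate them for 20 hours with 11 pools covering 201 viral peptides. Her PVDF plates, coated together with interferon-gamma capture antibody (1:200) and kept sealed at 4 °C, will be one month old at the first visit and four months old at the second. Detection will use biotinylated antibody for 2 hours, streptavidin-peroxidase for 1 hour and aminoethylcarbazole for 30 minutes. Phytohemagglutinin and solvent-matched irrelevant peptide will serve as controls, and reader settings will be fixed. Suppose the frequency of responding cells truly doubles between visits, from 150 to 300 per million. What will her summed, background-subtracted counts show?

Each responding cell makes roughly one spot, so 150 per million corresponds to about 60 spots per 400,000 cells, summed across the pools, and 300 per million to about 120.

The second visit uses older plates, so deterioration of the capture antibody would work against the increase. To hide a doubling, however, three extra months of storage would have to erase half the spots. Antibody adsorbed to PVDF is generally stable when sealed, clean and cold, and coating normally provides excess capacity. The assay also counts secreting cells, so a modest loss of binding would mainly make spots fainter, dropping only the weakest below the reader's threshold. A loss approaching half is unlikely under these conditions.

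The wells will average only about 5 and 11 specific spots per pool, far from crowding. With low background, counting noise in the summed triplicate means should be well below the 60-spot difference.

The straightforward expectation holds. Her counts should roughly double, from about 60 to about 120 spots, or 150 to 300 per million cells.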